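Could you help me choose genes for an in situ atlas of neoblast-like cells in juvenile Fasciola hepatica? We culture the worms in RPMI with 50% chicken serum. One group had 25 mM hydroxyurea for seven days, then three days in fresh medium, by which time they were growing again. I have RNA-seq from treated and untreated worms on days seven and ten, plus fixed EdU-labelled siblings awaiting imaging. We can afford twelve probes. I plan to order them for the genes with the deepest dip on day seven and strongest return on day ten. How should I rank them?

Drop the day-ten return from your ranking, because it could discard the very genes you want. After this regimen, worms can resume growing while EdU-positive nuclei remain at roughly a seventh of untreated numbers. A neoblast-specific transcript should then stay low. Your rule would favour genes reflecting general growth or relief from drug stress.

1. Image the siblings first. Compare treated and untreated worms of the same age and labelling schedule on both days. Check that the hydroxyurea was replaced daily, since it is unstable in solution.
2. Establish what the label measures. Continuous EdU also marks descendants, so measure current proliferation with a final 24-hour pulse in separate worms, repeating the culture if necessary.
3. For each day, divide treated by age-matched untreated values for EdU counts, nanos, argonaute and every candidate. Use normalised expression for the genes.
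4. If EdU and the markers remain low, shortlist genes that fall with the markers on day seven and remain down with them on day ten. Rank by how closely they follow the markers, since mRNA need not fall in proportion to nuclear counts. Demote genes that rebound alone. If proliferation has recovered in your worms, expect good candidates to recover too.
5. Test the shortlist without the drug. Seven days without serum should leave about a fifth as many labelled nuclei as culture with serum, and good candidates should fall alongside the markers.
6. Order probes for the best twelve, and confirm co-localisation with EdU or neoblast markers before including them in the atlas.

If you still want a rebound criterion, pilot lower doses, shorter exposures and longer washouts. Choose the mildest treatment that suppresses labelling, and verify that labelling returns.

The evidence for failed recovery is thin and does not establish permanent loss. The transcript pattern is inferred from cell counts, so let your own EdU and marker measurements decide.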